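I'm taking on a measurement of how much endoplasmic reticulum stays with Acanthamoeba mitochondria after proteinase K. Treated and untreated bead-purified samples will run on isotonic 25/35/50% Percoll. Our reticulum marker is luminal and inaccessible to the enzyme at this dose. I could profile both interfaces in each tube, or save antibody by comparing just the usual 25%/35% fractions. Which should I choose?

Digestion of the marker itself would ordinarily worry me, but ours is out of the enzyme's reach.

What bothers me is that the association I'm measuring may help decide which fraction I find it in. When light material rides on a heavier particle, selecting one density selects a certain load. Particles that lose their load leave the fraction.

Light membranes, perhaps including reticulum, probably hold these mitochondria up. After digestion, the usual fraction could contain mainly freed membranes and the mitochondria that are still encumbered. Its ratio of reticulum to mitochondrial marker might stay level or even rise, and I would wrongly report that protease detaches nothing.

I'll profile both, since proteinase K shifts the main band of intact Acanthamoeba mitochondria to 35%/50%, while controls remain at 25%/35%. After an hour at 42,000 g, I'll collect about 2 mL per interface by side puncture, so as not to drag light membranes into the lower sample. I'll check integrity, measure both markers in all four fractions, and make my principal comparison between the lower treated band and the upper untreated one.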